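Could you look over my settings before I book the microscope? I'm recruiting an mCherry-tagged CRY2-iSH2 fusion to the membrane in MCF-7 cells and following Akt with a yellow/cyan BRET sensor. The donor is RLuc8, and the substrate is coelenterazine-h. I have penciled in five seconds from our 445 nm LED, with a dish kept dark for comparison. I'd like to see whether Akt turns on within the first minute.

Change the light first. Use a single 100 ms flash at 490 nm, starting around 55 µW/cm², through a filter that blocks the region near 440 nm. CRY2 still responds this far from its peak.

Your planned exposure can temporarily dim the luciferase signal, taking more from cyan than from yellow. The ratio would then rise for as long as two minutes, looking just like early Akt activation, and your dark dish would give you no warning.

Find your cells in the mCherry channel to avoid triggering CRY2. Adjust irradiance times duration to the smallest dose that consistently sends the red signal to the membrane. Next, deliver that flash, with substrate present, to cells that have the sensor but lack CRY2. You want a flat ratio. Examine both raw channels too, but let this control settle any doubts, because real BRET increases also lower cyan.

These settings rest on limited experience in HeLa cells, so confirm both recruitment and the flat control in MCF-7 before collecting your time courses.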